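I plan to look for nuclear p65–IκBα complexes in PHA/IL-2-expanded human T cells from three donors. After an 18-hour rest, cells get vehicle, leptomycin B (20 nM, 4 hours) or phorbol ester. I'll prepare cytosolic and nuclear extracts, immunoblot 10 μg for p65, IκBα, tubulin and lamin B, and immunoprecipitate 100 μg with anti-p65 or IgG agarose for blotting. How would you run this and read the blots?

The natural reading is that IκBα in a p65 immunoprecipitate from nuclear extract, with none in the IgG lane, indicates nuclear complexes. Expect mostly cytosolic p65 and IκBα with vehicle. Leptomycin B blocks CRM1 export, so both should build up in the nucleus and co-precipitate more strongly. Phorbol ester at roughly 15–30 minutes should lower IκBα and bring in p65 with little IκBα attached, although that response can be modest without a costimulus. Later on, newly made IκBα returns.

Cytosolic carryover could imitate this, since the cytosol holds abundant complex and T cells have only a thin rim of cytoplasm to strip away. But carryover would bring tubulin too, and to explain the leptomycin result it would have to increase specifically in that sample in each donor. General leakage into nuclei is also unlikely, because leptomycin B blocks an export receptor and leaves the pore's permeability barrier intact. Your markers and vehicle comparison address both possibilities.

Process each donor's conditions together, on ice, with protease and phosphatase inhibitors. Use gentle hypotonic lysis, wash the nuclei, extract in about 0.4 M salt, and dilute to about 150 mM for immunoprecipitation. Run cytosolic and nuclear inputs on the same membrane at unsaturated exposures. Use conformation-specific secondary antibodies or a different host species so that IgG chains don't obscure p65 or IκBα, which runs near 37 kDa. Normalise nuclear inputs to lamin B, and compare co-precipitated IκBα with recovered p65 within each donor. Equal protein loading overrepresents the nucleus per cell, so account for extract yields if you quote a nuclear percentage.

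With lamin B in the nuclear fractions, tubulin uniformly low there and clean IgG lanes, the straightforward reading holds. Increased co-precipitation after leptomycin B in all three donors is good evidence that p65–IκBα complexes accumulate in the nucleus when export is blocked.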